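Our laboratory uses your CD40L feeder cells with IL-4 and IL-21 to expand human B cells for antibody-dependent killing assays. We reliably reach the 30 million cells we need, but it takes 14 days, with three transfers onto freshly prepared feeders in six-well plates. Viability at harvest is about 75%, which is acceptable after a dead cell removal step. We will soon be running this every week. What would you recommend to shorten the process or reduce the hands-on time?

For weekly assays, we would recommend expanding a large batch and freezing assay-sized aliquots. Your process already works, so the largest saving comes from running it less often.

1. Bank cells while they are growing well, typically on days 10 to 12, allowing about 50% extra for losses. Compare thawed cells, rested overnight, with fresh ones for target antigen expression, spontaneous death and specific killing.

2. Try IL-21 alone at about 10 ng/mL. Adding IL-4 can reduce viability and yield, especially on feeders with high CD40L expression, so omitting it may save days. Feeder lines differ, so first compare live counts, target antigen and specific killing against your usual mix in two or three donors.

3. Irradiate feeders in bulk and freeze single-use vials, checking each batch for growth support.

4. Replace plates with flasks at the same feeder density. One T75 replaces about eight wells, and one T175 about eighteen.

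5. Start with more B cells if available. Four times the input saves two doublings, usually three or four days and one transfer.

6. Keep cultures below about one million cells/mL by adding medium and cytokines every two or three days. Less crowding and an earlier harvest may make dead cell removal unnecessary.

If viability still falls late, compare your usual conditions with IL-21 reduced after the first week, or withdrawn if you have kept IL-4. Prolonged IL-21 exposure promotes plasmablast differentiation and CD20 loss, which matters if that is your target.

Should thawed cells give excessive background, start overlapping flask cultures weekly from frozen B cells of the same donor, with transfers scheduled on the same days.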